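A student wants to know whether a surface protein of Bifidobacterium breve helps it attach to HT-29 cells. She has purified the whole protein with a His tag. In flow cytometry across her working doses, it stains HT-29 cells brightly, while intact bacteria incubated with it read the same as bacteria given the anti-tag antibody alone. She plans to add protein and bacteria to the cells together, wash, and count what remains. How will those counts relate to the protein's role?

Let A be the number of bound bacteria per cell with an irrelevant control protein. Suppose a fraction f of that attachment needs sites the candidate recognizes, and the added protein occupies a fraction q of them. In a simple model, A × (1 − fq) bacteria remain.

A protein that also sticks to bacteria tethers an extra number B to each cell. Dividing the total by the control gives R = 1 − fq + B/A. The last term can overwhelm the others and raise adhesion tenfold or more. Such a protein has to be trimmed to a fragment that binds only host cells, then tested beside that fragment.

Here, however, the protein leaves intact bacteria at background. B is therefore negligible, R = 1 − fq, and her plan is sound with the whole protein.

She should add 0.1–10 µg/ml with the bacteria for an hour, going higher if the cells are not saturated, and report 100 × (1 − R) as percent inhibition. A decrease means that the protein blocks sites the bacteria use, although paralogs may share them. No change at saturation suggests that other adhesins suffice on HT-29.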